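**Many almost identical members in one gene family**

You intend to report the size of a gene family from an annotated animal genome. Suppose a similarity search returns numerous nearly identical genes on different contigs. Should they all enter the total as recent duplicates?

The usual check is for introns, intact reading frames and conserved domains, but genes inside an integrated virus can have all three. In whiteleg shrimp, such genes appear to inflate two host families. How common this is elsewhere isn't established.

Align the contigs to find the entire repeated block, which may span hundreds of kilobases, and run protein and profile searches on it. Report copies among several viral genes (DNA polymerase, capsid, envelope) separately. Leave those on short contigs undecided, and count those in distinct, ordinary host sequence as paralogs.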